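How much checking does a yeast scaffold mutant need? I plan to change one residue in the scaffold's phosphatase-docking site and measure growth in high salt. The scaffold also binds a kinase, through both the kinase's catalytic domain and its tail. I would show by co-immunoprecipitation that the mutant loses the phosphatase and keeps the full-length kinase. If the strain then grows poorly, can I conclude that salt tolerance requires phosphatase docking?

Not from those blots alone. A partner held in two places can still come down after one contact fails, so your mutant could have a kinase-binding defect that the control misses.

The human protein Alix illustrates the risk. Its Bro1-V fragment binds two regions of HIV-1 Gag. With the CHMP4-site mutation I212D, it loses Gag lacking the p6 region, judging from blots read by eye, while anecdotal evidence says it still binds the whole protein. That concerns overexpression in 293T cells. Whether your pair behaves similarly is unknown, so test it as follows.

1. Use the very scaffold construct that goes into the growth assay, with the same boundaries and tag. A mutation can spare binding in an isolated domain and impair it in a longer protein. Confirm that wild type binds and that the mutant is expressed comparably.
2. Prepare full-length kinase, kinase without its tail, and kinase without its catalytic domain. Run wild-type and mutant scaffold against all three side by side, with matched inputs. This is the decisive comparison, because each truncation makes binding depend on the remaining contact.
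3. Check that wild type recovers every version. If it misses one, the mutant's empty lane for that version tells you nothing. If only the mutant misses it, you have a further defect, whether direct or indirect.
4. Should you find one, disable each kinase contact separately in a matched background and measure growth, alongside an unaltered control that must remain salt tolerant. A contact is dispensable if tolerance survives its loss. If tolerance needs the contact your mutant has lost, that mutant cannot show whether phosphatase docking matters too.

If the mutant matches wild type on all three kinase versions, favor phosphatase docking as the explanation. If it loses a truncation, report the growth phenotype as confounded.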